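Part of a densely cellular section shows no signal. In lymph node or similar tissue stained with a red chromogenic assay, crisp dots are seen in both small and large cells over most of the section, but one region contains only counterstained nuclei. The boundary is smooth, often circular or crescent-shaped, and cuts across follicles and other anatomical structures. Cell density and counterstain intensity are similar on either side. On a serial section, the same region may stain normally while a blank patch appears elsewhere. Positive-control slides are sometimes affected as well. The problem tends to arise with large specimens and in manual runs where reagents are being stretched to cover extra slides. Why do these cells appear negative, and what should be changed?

The cells most likely never received one of the reagents, because of a trapped bubble or incomplete coverage. A smooth edge that ignores anatomy and moves between serial sections points away from biology or fixation. Missing any one hybridization or amplification step abolishes signal, while the counterstain, applied in a bath, still reaches everything.

Round holes suggest bubbles. Crescents near the edge suggest too little liquid, a tilted tray or a leaking hydrophobic barrier. Local drying is also possible, though it often leaves a rim of background. Looking across each slide under a lamp before and after incubation will usually show which is happening.

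Stop stretching the reagents and run fewer slides at full volume. Allow roughly four drops, or 120 microliters, for a 2 by 2 cm area, and scale up for larger specimens. Draw the barrier a few millimeters outside the tissue and let it dry fully. Dispense without shaking, remove bubbles with a clean pipette tip, and incubate in a level, humidified tray. Flick off the wash and add reagent one slide at a time.

Repeat affected cases alongside a similarly sized positive control. If patches persist, check for bubbles during retrieval and replace the dewaxing solutions. Where tissue is irreplaceable, exclude the blank region from scoring instead of counting it as negative.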